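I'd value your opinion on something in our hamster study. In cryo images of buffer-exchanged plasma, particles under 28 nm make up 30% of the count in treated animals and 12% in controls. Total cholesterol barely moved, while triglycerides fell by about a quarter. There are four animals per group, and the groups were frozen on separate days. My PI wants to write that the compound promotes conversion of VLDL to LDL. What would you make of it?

I wouldn't claim conversion yet. The triglyceride fall may well be real, but the images cannot show where the small particles came from, and may not count them reliably. I would consider three explanations:

1. The grids may differ. Buffer exchange, even on a 100 kDa filter, usually retains enough protein to obscure LDL while VLDL stays visible, so both percentages are probably undercounts, by an unknown amount. Treatment is confounded with freezing day, and small changes in background or ice thickness could alter how many small particles are visible. Remove protein by flotation at 1.21 g/mL, freeze both groups together and count blind in comparable ice. Avoid 35 nm size exclusion columns, which also deplete LDL.
2. There may simply be less VLDL, through reduced secretion or faster clearance, which raises the small particle share without adding LDL. However, going from 12% to 30% this way requires losing about two thirds of the large particles, more than the triglyceride change suggests.
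3. Conversion may have increased. Unchanged total cholesterol neither supports nor excludes this, and your size cutoff could also include small remnants or protein mistaken for particles.

The quickest independent check is FPLC on each animal's remaining unfrozen plasma, measuring cholesterol, triglyceride and apoB across the fractions. Match fasting times, and treat each animal as one observation.

Demonstrating conversion requires following labelled VLDL apoB into LDL. Post-heparin lipase activity and a poloxamer 407 secretion test would help narrow the mechanism first.

For now, your PI could write, "Treatment was associated with approximately 25% lower plasma triglycerides, with little change in total cholesterol," provided the individual values support it.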